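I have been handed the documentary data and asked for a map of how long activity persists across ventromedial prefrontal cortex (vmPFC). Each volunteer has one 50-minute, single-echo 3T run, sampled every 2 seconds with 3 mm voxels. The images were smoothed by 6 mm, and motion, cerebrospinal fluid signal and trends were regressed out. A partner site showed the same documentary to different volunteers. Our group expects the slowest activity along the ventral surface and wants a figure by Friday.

The ventral surface is also where the sinuses spoil the signal. My first instinct is that noise shortens autocorrelation, making long estimates conservative. But that assumes white noise. In data processed like ours, the worst voxels can look slowest, and signal quality may account for around half the map's variance. An artifact could draw exactly the figure we expect.

Here is what I need to do.

1. I will compute each voxel's temporal signal-to-noise ratio (tSNR) as its mean divided by its standard deviation, retrieving the mean from before denoising.
2. I will calculate autocorrelations to about 100 seconds, or further if they are still falling, and use medians across voxels for regional summaries.
3. I will fit A(t) = a·exp(−bt) + c and find the time to reach 0.1, which is ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never get there and need flagging. I will try other thresholds too.
4. I will plot decay time against tSNR, regress it on tSNR within each site, and keep the residuals.
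5. I will correlate our residual map with the partner site's in a common space. This step and the previous one decide whether I have anything to show. Agreement would indicate reproducible structure beyond tSNR, although artifacts tied to anatomy can repeat too.
6. I will compare vmPFC with primary visual cortex in the same people, then repeat with voxels matched on tSNR. I trust that ordering more than the seconds, which can differ twofold between acquisitions.

Labs do not all find this relationship, and blaming breathing, movement and drift is still conjecture. I should therefore rerun with less smoothing and stronger high-pass filtering to see whether our slope weakens or reverses, remembering that filtering removes slow neural signal as well. Friday's figure will show the scatterplots beside both adjusted maps.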